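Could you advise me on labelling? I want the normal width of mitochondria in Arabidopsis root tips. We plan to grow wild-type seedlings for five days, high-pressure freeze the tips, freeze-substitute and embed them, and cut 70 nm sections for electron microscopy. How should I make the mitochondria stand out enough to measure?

Distortion during slow chemical fixation is the usual worry, but high-pressure freezing largely avoids it.

You will also be staining every specimen and calling the result normal. That can mislead when a label reaches a working structure, which may respond by changing. In living Arabidopsis, MitoTracker Red can make mitochondria look larger and longer than fluorescent protein markers do, for unproven reasons, so native length is measured in unstained reporter plants.

Such a response requires a living organelle, however, and yours will be set in resin before the sections meet any stain. Contrast them as usual with uranyl acetate and then lead citrate. Identify mitochondria by their double membrane and cristae, measure the short axis of profiles with crisp membranes, and summarise by root. You need no mock-stained group or reporter line.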